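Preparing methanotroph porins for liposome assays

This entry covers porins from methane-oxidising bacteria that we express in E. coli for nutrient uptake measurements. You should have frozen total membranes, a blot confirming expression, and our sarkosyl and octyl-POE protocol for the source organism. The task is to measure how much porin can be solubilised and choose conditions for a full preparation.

1. Pretreat only half your test membranes with sarkosyl, because even a proven native-host wash can render the recombinant porin unextractable.
2. Try octyl-POE, 1% SB3-14 and 5% Elugent on both halves, so that pretreatment and detergent effects can be separated.
3. Blot all fractions, including the wash, at equivalent loading. Poor recovery confined to pretreated samples implicates sarkosyl and does not demonstrate misfolding.
4. Check downstream compatibility, as SB3-14 may stop TEV cleavage.
5. Extract directly if that improves recovery. Otherwise retain sarkosyl, since this problem is sparsely documented and many porins tolerate it.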